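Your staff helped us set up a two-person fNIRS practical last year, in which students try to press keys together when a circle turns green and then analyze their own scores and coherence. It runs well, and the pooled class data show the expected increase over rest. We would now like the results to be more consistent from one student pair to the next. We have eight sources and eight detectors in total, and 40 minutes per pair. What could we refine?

I'd concentrate the optodes over one region and collect more cooperation and baseline data from each pair. Coherence from a single channel over a short block is noisy, so averaging is your most dependable improvement.

Give each student four sources and four detectors over the right superior and middle frontal cortex. An alternating two-by-four grid at 3 cm spacing gives ten channels. Position it from measured landmarks, require a visible heartbeat before starting, and average the good channels into one value chosen in advance. If your hardware supports short channels, one per student is worth the lost coverage because it helps remove scalp blood flow.

Allow 12 minutes for setup, three for practice, 18 for recording and seven for cleanup and overruns. Record four two-minute cooperation blocks alternating with equally long baselines, since a short rest holds only a few slow cycles and makes the subtraction unstable. Keep rest as the baseline if you mainly want a dependable demonstration. Pressing independently to the same cue is a better test of cooperation, but expect a smaller difference.

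Standardize behavior with scripted instructions, ten practice trials, a divider between hands and no talking. Ask students to keep their eyebrows still, and let them watch what raising them does to the live trace, which is more persuasive than any instruction. Median absolute press time difference will give them a more informative score than wins.

With the usual (RT1 + RT2)/8 margin, some pairs may win by simply reacting fast while others coordinate. This varies between groups, so check last year's logs for response times near 0.3 s. If they're common, replace each RT below 1.6 s with (exp(RT) − 1)/2.5 in the margin only, keeping the gap in raw seconds. Tell students only that responding fast makes it harder. Pilot this, since it may not make coherence more consistent.

Have everyone use the same analysis script, with fixed channel rejection, motion correction and a period band that includes your trial length. Trim about ten seconds from both ends of each block to reduce smearing between conditions.

Try the script on last year's data first. If a pair's blocks disagree, measurement noise dominates and these changes should help. If they agree while pairs differ, the spread reflects cap fit, strategy or other real differences. Some pairs will still show no increase, so have students plot their result on the class distribution alongside shuffled pairs.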